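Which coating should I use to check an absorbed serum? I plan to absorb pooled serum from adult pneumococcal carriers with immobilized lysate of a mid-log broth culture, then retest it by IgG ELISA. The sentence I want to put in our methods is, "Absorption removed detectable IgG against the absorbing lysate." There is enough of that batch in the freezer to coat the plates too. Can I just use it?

Yes, use that batch.

Coating choice becomes a problem when you want to measure the response to carriage. Sera from colonized adults and mice generally react weakly with broth lysate and more strongly, at equal protein, with biofilm lysate from a strain that forms good biofilms. For that purpose you would run both. Your sentence, however, concerns only antibodies to the absorbing material, and the direct test is to put that material in the wells. Any binding left on a biofilm coating would answer a different question.

1. Divide the serum pool in two. Absorb one portion, and take the other through the same handling with a support that carries no lysate. This accounts for dilution and nonspecific losses.
2. Coat wells with the absorbing batch at 2 µg/mL in PBS overnight at 4°C. Wash and block as usual.
3. Add the absorbed and mock-absorbed portions at matching dilutions. Include 1:1,000 within a dilution series so that you can see where the mock portion reads clearly above background.
4. Put negative control serum and wells without serum on the same plate.
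5. Incubate, wash, add your anti-human IgG conjugate, wash again and develop all wells for the same time.
6. Compare the curves at dilutions where the mock portion gives a clear signal, since you need binding to begin with in order to demonstrate its removal.

If the absorbed portion still binds above background, absorb it again and repeat the assay. Once it reads at background while the mock portion stays positive, name the lysate in your methods and use your sentence as written.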